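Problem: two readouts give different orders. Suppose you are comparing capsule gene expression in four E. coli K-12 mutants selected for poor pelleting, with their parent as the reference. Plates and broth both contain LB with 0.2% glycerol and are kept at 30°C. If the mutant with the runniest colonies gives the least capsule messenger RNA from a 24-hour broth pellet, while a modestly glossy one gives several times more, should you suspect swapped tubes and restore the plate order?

Explanation: This pattern is expected for these mutants in these conditions. The slimiest has the lowest capsule gene expression in broth. It may shed more of its polymer, or it may simply make more on agar. The disagreement alone is no reason to relabel tubes.

Check the harvest: Attached polymer keeps these cells suspended, particularly at 24 hours. Spin 1 ml at 3,300 × g for 10 minutes beside the parent, and compare mid-depth turbidity with the starting reading. If it clears and pellets like the parent, use at least that spin. If it stays cloudy, save the liquid, try more force for longer, and confirm cell recovery. Repeat any harvest in which cloudy liquid was discarded.

Establish the order: Run quantitative reverse-transcription PCR for the capsule gene wza, normalizing first to 16S rRNA and then to the parent. Include exponential cultures as well as 24-hour ones, since ranks can change. These values do not rank polymer amounts.

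Resolution: Report the transcript order at each time, and record runniness separately as a colony trait.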